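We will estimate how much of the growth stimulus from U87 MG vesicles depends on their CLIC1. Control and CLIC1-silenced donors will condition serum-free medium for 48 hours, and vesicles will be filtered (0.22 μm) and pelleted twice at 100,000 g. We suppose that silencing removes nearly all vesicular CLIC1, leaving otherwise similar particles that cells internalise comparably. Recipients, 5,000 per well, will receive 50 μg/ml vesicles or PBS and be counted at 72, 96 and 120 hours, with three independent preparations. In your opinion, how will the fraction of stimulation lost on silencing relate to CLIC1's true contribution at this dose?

The main way this comparison could mislead is if silencing changed vesicle delivery as well as cargo. However, equal protein dosing compensates for yield, and you are supposing similar particles and comparable uptake. Mimicking a substantial CLIC1 effect would require a sizeable delivery difference, contrary to those assumptions.

Residual CLIC1 would make you underestimate its contribution. With nearly complete depletion, that bias should be small unless trace amounts give almost the full response, and nothing here suggests that they do.

Crowding could also compress the difference if control-vesicle cultures plateau first. Starting at 5,000 cells, this depends on well size and would mainly affect the last count. Your three time points should reveal it, so use those where growth continues.

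Under your assumptions, I expect the fraction lost to approximate CLIC1's true contribution at 50 μg/ml, perhaps slightly underestimating it. Calculate it for each preparation and time point as the control-vesicle count minus the silenced-vesicle count, divided by the control-vesicle count minus the PBS count. For example, counts of 30,000, 24,000 and 20,000 for control, silenced and PBS wells would mean that 60% of the added growth depends on vesicular CLIC1, including any cooperation with other cargo, at that dose and time.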